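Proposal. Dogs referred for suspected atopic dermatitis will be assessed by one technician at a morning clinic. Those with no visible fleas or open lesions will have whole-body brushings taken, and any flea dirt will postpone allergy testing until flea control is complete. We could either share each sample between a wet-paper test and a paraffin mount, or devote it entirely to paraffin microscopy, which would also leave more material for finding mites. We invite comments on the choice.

Review. The threshold here is any amount whatever, so the methods should be judged by how they perform near their limit. Two tests can agree on rich samples and part company on poor ones. When only a particle or two is present, one that turns it into a broad coloured mark probably has the edge over one that requires it to be recognised among rubbish.

In these brushings, water spreads the blood in flea dirt into a halo, while oil leaves a small fragment among skin flakes. Given equal portions, paper detects more positive dogs, chiefly the lightly contaminated ones. Microscopy of the whole sample has not been shown to close the gap, so that option risks labelling flea-exposed dogs as atopic.

I recommend sharing the sample. Specify that the debris is freed of hair and halved dry. One part receives three drops of water on white blotting paper, dries for ten minutes, and is tapped clear before reading. The other is mounted and searched in rows at ×40. If mites are still suspected after a negative slide, collect more. A single reddish halo or characteristic particle, from either part, should postpone allergy testing.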